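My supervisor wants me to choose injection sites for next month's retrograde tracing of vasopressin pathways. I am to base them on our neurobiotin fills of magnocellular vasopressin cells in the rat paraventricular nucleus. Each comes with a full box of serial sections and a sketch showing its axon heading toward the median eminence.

One such neuron can send several axon-like processes from its soma and proximal dendrites, so these sketches may omit the targets I need. I will follow every process to its end before classifying it, keeping separate counts of independent axon-like processes, collaterals and doubtful beaded twigs. Wherever label stops at the stria medullaris, fornix or internal capsule, I will search along the tract and in its targets, since it can resume. Sites reached across gaps will rank as inferred. This anatomy is sparsely documented, so only my own tracing will justify an injection.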